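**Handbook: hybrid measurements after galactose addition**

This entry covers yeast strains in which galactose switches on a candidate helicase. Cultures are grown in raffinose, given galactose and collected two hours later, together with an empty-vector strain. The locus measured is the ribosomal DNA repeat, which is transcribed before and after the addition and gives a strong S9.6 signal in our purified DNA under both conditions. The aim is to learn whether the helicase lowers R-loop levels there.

Use the normal DRIP protocol. Crosslinked ChIP of tagged RNase H1 is the choice when the assayed gene has itself just been turned on, because its hybrids may be too fragile to purify. In these strains the induced gene merely supplies the helicase. The assayed locus is continuously active, and its hybrids survive our preparation.

1. Give both strains galactose on the same schedule, because carbon source can affect ribosomal transcription.
2. Confirm helicase expression by immunoblot, since an unchanged signal means little if the protein was never made.
3. Purify and restriction-digest DNA from unfixed cells side by side, so that uneven handling does not imitate hybrid removal.
4. Pretreat part of every sample with RNase H to establish how much signal comes from hybrids.
5. Set aside input, precipitate with S9.6 and amplify the repeat. Use each sample's own input for normalization, because repeat number varies between clones.
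6. Compare RNase H-sensitive recovery across at least three independent cultures per strain, so that any reduction can be judged against biological variation.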